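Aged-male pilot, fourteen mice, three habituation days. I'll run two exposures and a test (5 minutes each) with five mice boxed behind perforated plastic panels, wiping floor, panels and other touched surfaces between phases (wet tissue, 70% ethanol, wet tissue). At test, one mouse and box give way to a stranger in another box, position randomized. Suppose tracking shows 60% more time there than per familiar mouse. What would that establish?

The comparison is with time per familiar mouse, so indifference predicts a ratio of one. A ratio of 1.6 puts roughly 29% of stimulus-directed time at the stranger, against 20% by chance. Randomizing position keeps a favoured location from producing that excess.

Could the subject simply be avoiding boxes it had already marked with its nose or paws? For that to work, its scent would have to survive on the familiar panels into the test. Those panels, the floor and the other touched surfaces get a wet wipe, ethanol and another wet wipe between phases, which should leave little to follow beside the odour of five live mice. Fresh marks can go on any of the five positions, so self-marking is an unlikely explanation.

Each of the fourteen subjects contributes one score, its share of time at the stranger, to be tested against 20%. Provided the excess holds up across animals, it establishes that these aged males, as a group, distinguish a stranger from recently encountered mice and prefer it, demonstrating short-term social recognition memory.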